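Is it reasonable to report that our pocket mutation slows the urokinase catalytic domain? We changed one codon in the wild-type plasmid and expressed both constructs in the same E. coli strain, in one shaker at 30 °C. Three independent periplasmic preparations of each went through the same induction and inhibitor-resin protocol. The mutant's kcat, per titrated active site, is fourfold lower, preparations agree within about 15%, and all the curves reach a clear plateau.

Yes. Production history can masquerade as a mutational effect when hard-to-fold enzymes come from differently coded genes or different expression temperatures, even after inhibitor purification. Your constructs differ by a single codon and grew together, so that explanation does not apply.

Go ahead with the ordinary analysis. Fit v = Vmax[S]/(Km + [S]) for each preparation, divide Vmax by its active-site concentration, and report the means, their spread and the mutant-to-wild-type ratio. A fourfold drop is far beyond your preparation scatter, and you can attribute it to the mutation.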